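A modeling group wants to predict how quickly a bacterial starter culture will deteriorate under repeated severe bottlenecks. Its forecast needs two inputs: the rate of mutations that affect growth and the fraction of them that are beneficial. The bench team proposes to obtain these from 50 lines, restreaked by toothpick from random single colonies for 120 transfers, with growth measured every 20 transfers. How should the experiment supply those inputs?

The inputs depend on which mutants become founders, so begin with that probability.

One cell grows into a colony of N viable cells. Suppose region r holds a share wᵣ of them, and a mutant has frequency fᵣ there. Its overall frequency is Σwᵣfᵣ. If the transfer draws a share qᵣ of its cells from each region, the mutant founds the next colony with probability Σqᵣfᵣ. The sampling bias is therefore

Σ(qᵣ − wᵣ)fᵣ.

A toothpick puts nearly all of q in one region. Fast growers are thought to be enriched at the edge and stress survivors in the center. Because that pattern recurs in each colony, random colony choice cannot average it away. Habitual center picking makes mutations look too harmful to growth, edge picking makes them look too mild, and the forecast inherits the error.

The bias vanishes for every mutant when qᵣ = wᵣ, which is what mixing the entire colony achieves. The procedure follows.

1. Mark each plate before inoculation and take the nearest isolated colony at a fixed age.
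2. Lift all of it into 1 mL of sterile phosphate-buffered saline and vortex away every clump.
3. Spread promptly, at a dilution shown beforehand to separate colonies.
4. Measure N periodically by dilution plating. Since g doublings give 2ᵍ cells, each transfer represents about log₂N generations. Express changes on that scale.
5. Account for selection during growth, which mixing leaves intact. Beneficial mutations may be over-represented by a fifth to a third, although this depends on the model and could be greater. Simulate growth to N and the drawing of one random founder for 120 cycles, with and without growth effects.
6. Retain parameters that match the observed mean fitness, variance among lines, and fraction of lines surpassing the ancestor.
7. Several combinations may fit, so count mutations by sequencing and run the forecast across the compatible range.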